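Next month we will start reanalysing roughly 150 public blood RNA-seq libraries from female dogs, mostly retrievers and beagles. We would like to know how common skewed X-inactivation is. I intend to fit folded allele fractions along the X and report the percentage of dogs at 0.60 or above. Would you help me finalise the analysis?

That percentage would probably be too high, because it could include dogs whose imbalance also affects autosomes, which X-inactivation does not touch. A minority of public dog libraries behave this way, and some are strongly imbalanced on just one autosome.

For each library, analyse the two autosomes nearest the X in length with exactly your X settings, from variant calling through fitting. Leave it out if either gives at least 0.60, a sensible working cutoff. Then calculate your percentage from the remaining dogs and report it as the frequency of probable skew.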